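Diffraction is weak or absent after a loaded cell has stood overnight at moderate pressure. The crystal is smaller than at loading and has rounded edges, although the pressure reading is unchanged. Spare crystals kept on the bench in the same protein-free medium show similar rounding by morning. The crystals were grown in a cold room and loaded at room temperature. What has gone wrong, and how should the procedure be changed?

The crystal is most likely dissolving. Rounding of the bench controls shows that pressure is not needed to cause the damage. Your medium contains no protein to maintain saturation, and warming probably increased the solubility further.

Make a stabilizing solution from the mother liquor, with the precipitant about 10 to 20 percent above its growth concentration, for example 22 to 24 percent PEG instead of 20. Retain all ligands and additives, and check the pH at the working temperature, especially with Tris. If rounding persists, add protein to near saturation, or equilibrate the medium with crushed spare crystals and use the centrifuged supernatant.

Before reloading, compare the old and new media in sealed drops overnight, both cold and at room temperature, photographing the crystals before and after. Survival only in the cold implicates temperature, while rounding at both temperatures means the medium needs strengthening. Cracking suggests osmotic shock, so transfer in smaller steps. Confirm that the best survivor still diffracts.

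If only cold crystals survive, load and collect cold, or regrow them at the measurement temperature. Gentle glutaraldehyde crosslinking is a fallback, although it can restrict structural changes.

Use a fresh crystal, seal promptly and collect the same day where possible. Pressure can also shift solubility, so inspect the edges at each step.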